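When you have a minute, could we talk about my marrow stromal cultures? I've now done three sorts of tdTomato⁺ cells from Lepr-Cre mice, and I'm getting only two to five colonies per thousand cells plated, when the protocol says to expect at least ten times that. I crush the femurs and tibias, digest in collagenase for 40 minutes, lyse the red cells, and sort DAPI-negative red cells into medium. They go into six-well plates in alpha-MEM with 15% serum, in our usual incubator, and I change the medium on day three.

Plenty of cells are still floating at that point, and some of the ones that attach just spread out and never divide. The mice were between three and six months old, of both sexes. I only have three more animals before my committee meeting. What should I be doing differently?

I suspect blood cells are diluting your sort, given the floaters and tomato-only gate. Stromal cells are rare, so select bright tomato singlets negative for CD45, Ter119 and CD31. Staining your current floaters for CD45 would check this without costing a mouse.

Next is oxygen, since room air promotes the arrest you describe. Use 1 to 5% oxygen (a gassed, sealed chamber works), 20% MSC-qualified serum and 10 µM Y-27632. Sort with a 100 µm nozzle at low pressure to limit damage.

Try one mouse first, splitting sorted cells and unsorted digest between both oxygen levels. If only unsorted wells give red colonies, suspect sorting damage and use unsorted cultures for your committee. If everything fails, change the serum lot and digest more gently.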